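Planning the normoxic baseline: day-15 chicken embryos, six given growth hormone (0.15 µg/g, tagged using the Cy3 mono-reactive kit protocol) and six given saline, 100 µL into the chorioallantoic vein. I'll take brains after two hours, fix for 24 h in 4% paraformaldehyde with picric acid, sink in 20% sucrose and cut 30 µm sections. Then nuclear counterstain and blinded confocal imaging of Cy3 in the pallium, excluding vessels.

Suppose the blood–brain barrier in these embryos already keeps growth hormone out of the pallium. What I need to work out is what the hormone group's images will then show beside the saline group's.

The microscope detects Cy3 rather than growth hormone, so the main question is whether dye could reach the pallium without the protein. A day-15 embryo weighs roughly 12 to 15 g and would receive about 2 µg of hormone, or roughly 0.1 nmol. Some unconjugated dye could accompany it, and two hours allows some breakdown into labelled fragments. Saline controls for neither.

To mislead, however, those species would have to enter the brain in appreciable amounts and remain through processing. The kit protocol includes separation from free dye, and its Cy3 is sulfonated and crosses membranes poorly. Hydrolysed dye has no amine for the fixative to capture and should largely wash out during fixation, sucrose infiltration and staining. Labelled peptides could be fixed, but they would be a fraction of a small dose, diluted through the embryo and still carrying a charged dye. Neither source is likely to give convincing parenchymal signal.

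Hormone remaining in blood or attached to endothelium is a more likely source of fluorescence, because the brains are not perfused. A nuclear stain outlines capillaries imperfectly, so a few could be scored as parenchyma. Confocal sectioning and the nucleated red cells of birds should make most recognizable, leaving occasional vessel-shaped traces rather than widespread cellular labelling. Autofluorescence from fixation and red cells will also be present, but equally in both groups.

With the barrier excluding the hormone, the pallium outside vessels should therefore look essentially the same in both groups, showing counterstained nuclei and similar faint background in the Cy3 channel. The hormone group may show extra signal in vessels, meninges and choroid plexus, none of which demonstrates entry into the pallium. Such signal would be useful confirmation that the tracer was delivered and remained detectable.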